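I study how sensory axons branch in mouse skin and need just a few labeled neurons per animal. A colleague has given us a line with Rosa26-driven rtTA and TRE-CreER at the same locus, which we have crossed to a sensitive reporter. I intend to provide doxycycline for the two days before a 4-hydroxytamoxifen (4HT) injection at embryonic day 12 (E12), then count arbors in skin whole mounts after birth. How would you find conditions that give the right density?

Ordinarily you would induce briefly and titrate 4HT, but that assumes the Tet promoter is still responsive. It can lose inducibility when left idle through early development, probably by epigenetic silencing, so every dose could give blank skin.

For retinal labeling with these alleles, doxycycline should begin at E2–E4. That window is not established for sensory neurons, so first compare starts at E3 and E10, dated from the plug. Continue both through E13, give identical 4HT doses at E12, and include doxycycline-only controls. Titrate 4HT once you have a schedule that labels.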